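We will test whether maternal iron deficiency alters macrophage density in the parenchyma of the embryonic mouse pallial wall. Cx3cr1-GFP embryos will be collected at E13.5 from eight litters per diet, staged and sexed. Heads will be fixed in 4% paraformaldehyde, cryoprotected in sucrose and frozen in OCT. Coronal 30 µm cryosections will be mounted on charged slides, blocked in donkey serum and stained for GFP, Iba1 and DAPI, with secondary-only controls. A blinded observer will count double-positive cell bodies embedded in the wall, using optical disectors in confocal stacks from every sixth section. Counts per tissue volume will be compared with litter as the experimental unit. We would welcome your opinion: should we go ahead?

I start with what would make something count as a macrophage here: two fluorescent signals around a nucleus, inside the wall. Unperfused embryos contain autofluorescent red cells, some still nucleated at E13.5, and iron deficiency could change their abundance. That might mimic a diet effect, but these cells are rounded, lie within vessels and would also glow in the secondary-only controls. Requiring both markers in an embedded cell body should exclude nearly all of them.

Real macrophages in the wrong place are a more tempting source of error. The meninges and ventricular surface carry cells positive for both Cx3cr1 and Iba1, and the pallial wall is thin and sparsely colonised at this age. However, confocal stacks with DAPI should distinguish cells within the wall from those resting on it. The markers cannot establish where a cell came from, but the question concerns macrophage density, so they do not need to.

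Could cells be present but missed? Iron deficiency might alter marker expression or cell shape, although antibody detection of GFP and Iba1 should tolerate moderate dimming, and disector counting is largely insensitive to size and branching. The usual reporter disrupts one Cx3cr1 copy, but that background is shared by both diets.

I also wonder what would happen if iron had no direct effect on macrophages and merely slowed growth. A younger or thinner wall could have a different density. Staging helps reveal delay, and the sampled volumes show whether the denominator has shifted. Either way, the stated claim is about density, without presuming a mechanism. Shrinkage during processing could affect absolute values, but I see little reason for it to differ substantially between diets.

I would go ahead as planned. I am fairly confident that the risk of a spurious or hidden density difference is low with this design.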